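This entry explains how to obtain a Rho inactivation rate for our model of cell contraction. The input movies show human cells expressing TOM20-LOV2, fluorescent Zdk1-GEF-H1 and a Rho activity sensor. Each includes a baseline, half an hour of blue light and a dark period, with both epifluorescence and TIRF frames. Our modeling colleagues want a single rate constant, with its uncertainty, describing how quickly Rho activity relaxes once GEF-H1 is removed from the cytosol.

Establish that GEF-H1 was removed before fitting anything. Although LOV2 reverts quickly, the plain anchor tends to aggregate and can leave cargo cytosolic. A fit to the average Rho trace could therefore build failed recapture into the model as slow inactivation.

1. Extract each cell's cargo trace from the epifluorescence frames, using the minimum in a region without nucleus or crowded mitochondria. TIRF brightness may be too inconsistent across sessions for pooling.

2. Correct for bleaching and compute R = (F_lit − F_end)/(F_lit − F_base), where base precedes illumination, lit is full release and end follows darkness. Accept cells near 1 with restored mitochondrial signal, and check for aggregates. Strong release alone does not qualify a cell.

3. If too few pass, repeat with moxBFP inserted between TOM20 and LOV2, bracketed by coiled-coil linkers. This anchor is better suited to reversal. Image moxBFP only at the end, because its excitation releases cargo.

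4. Collect at least twice the cells the fit requires. After prolonged light, expect about half to fail even with the new anchor.

5. Pilot a gentle schedule to check recovery: about 3 µW near 427 nm for 30 minutes, three downward steps over 10 minutes, then 33 dark minutes. Adjust power against release, since microscopes differ.

6. Fit cargo decay in accepted cells with rate and plateau both free, because forcing a return to baseline distorts the rate. Use each measured cargo trace as the input when fitting Rho. If Rho simply tracks cargo, report only a lower bound on its inactivation rate.

7. Send the estimate with its variation between experiments and the number of excluded cells, so the modelers know what it represents.

Do not rescue failed cells with a standard correction. The evidence covers one cargo in one cell line and supplies no half-time or residual level for the plain anchor.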